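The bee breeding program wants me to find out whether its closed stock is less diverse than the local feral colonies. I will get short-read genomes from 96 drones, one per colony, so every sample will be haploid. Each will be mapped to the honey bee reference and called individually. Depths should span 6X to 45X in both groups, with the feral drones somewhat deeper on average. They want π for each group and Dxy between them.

My first instinct is to level the field by using only positions called in all 96 drones. But in haploid fruit flies processed this way, the positions that fail that test are disproportionately variable. Applied to a large panel, the rule loses most variation and makes the reference everyone's nearest relative. It also softens the dependence on depth, so I could easily think it had helped. I don't know that bees will behave identically, and I can find out from these data.

I'll begin by masking poor calls in each drone independently. I need invariant positions in the output, because a pair's distance will be its mismatches divided by all positions called in both drones. I'll get each drone's distance to the reference too. Then I'll repeat everything using only the positions common to the whole set.

For both versions, I'll plot within-group distance and reference distance against mean depth. The groups stay separate, since a real difference in ancestry could look like a depth effect. To pool them, I would need distances to a panel about equally related to both.

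The main thing to read is how much diversity per site survives. If the common-position version has less, or puts drones nearer the reference, I'll discard it regardless of its slope. I can't assume that allowing one missing drone solves things, because flies lose variation under that rule too.

Then comes depth itself. If shallow drones look too alike, the closed stock could seem depleted simply because it got fewer reads. Should the unfiltered curve rise, I'll keep drones above where it levels off and replot. If there is no rise and the filter does no harm, the ordinary pipeline can stand.

Finally, I'll average within groups for π and across groups for Dxy, noting that a bias shared by every drone could remain. I'll tell the breeders their stock is less diverse only if the gap is larger than any remaining depth slope would produce.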